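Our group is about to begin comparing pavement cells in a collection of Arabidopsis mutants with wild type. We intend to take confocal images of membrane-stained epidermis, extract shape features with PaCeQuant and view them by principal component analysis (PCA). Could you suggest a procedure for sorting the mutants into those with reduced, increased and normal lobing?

Accept clear losses of lobing from the automated results, testing individual features alongside the PCA. Spend your effort on the mutants that look normal. PaCeQuant often measures cells as smaller and less lobed than semi-manual tracing does, with no constant conversion between them, and in cotyledons a mutant with increased lobing by hand can cluster with wild type. The program may overlook or break up large, intricate cells. Alternatively, the methods may just select and outline cells differently while PCA masks a small change.

For each apparently normal mutant, proceed as follows.

First, gather enough material. Two or three biological replicates, each containing at least 60 cells from at least 7 plants per genotype, is a reasonable scheme.

Second, return to the same images with their identities hidden. Rule a line from corner to corner and trace every in-focus cell it touches, whether or not the program found that cell.

Third, calculate area, circularity (4π × area / perimeter²) and solidity (area / convex hull area). Compare each with wild type on its own, counting plants as replicates. Lower circularity and solidity generally signal stronger lobing.

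Fourth, resolve any conflict between the methods, since disagreement alone cannot pick the better one. Trace all complete cells in a few images per genotype and list those the program omitted, divided or drew differently. Put both sets through an identical circularity test and PCA, using the same features, to distinguish measurement effects from analysis effects.

Fifth, where the automated outlines are defective, start by trying the diagonal sample for area, circularity and solidity. Keep the program's lobe number and width for the cells it gets right.

Finally, enter a mutant as normal only when its hand-measured confidence intervals exclude a difference you would care about. Leave it unclassified when they include both zero and such a difference.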